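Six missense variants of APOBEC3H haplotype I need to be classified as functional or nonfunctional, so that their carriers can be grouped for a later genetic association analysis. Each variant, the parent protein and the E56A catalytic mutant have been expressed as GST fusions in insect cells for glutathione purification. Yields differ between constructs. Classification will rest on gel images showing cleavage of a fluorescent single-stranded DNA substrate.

A hasty screen of eluted proteins could label working variants as nonfunctional and put their carriers in the wrong group. The parent fusion itself can lose all detectable activity on leaving glutathione resin. All classifications will therefore come from protein assayed on freshly washed beads, and none from a negative eluate.

**Preparation.** Each session will include parent and E56A, with capture and assay on the same day because refrigerated beads lose activity. We will wash with cold PBS containing 250 mM NaCl, first with 1% Triton X-100 and then without. The resin will be resuspended to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Enzyme amounts will be matched by stained gel, using a pilot capture to set inputs and a sample of the assayed beads to confirm them. Equal lysate inputs would penalise poorly expressed variants.

**Reaction.** Using wide-bore tips and remixing between tubes, we will immediately combine 18 µL of slurry with 2 µL of 1 µM substrate bearing a single cytosine after thymine. Starting conditions are two hours at 37°C with the beads suspended. Supernatants will receive uracil DNA glycosylase, then alkali, before denaturing electrophoresis.

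**Scoring.** Conversion equals product/(product + remaining substrate), from background-corrected bands. A session counts only if the parent is active, E56A and no-glycosylase lanes are blank, and a uracil-containing oligonucleotide exposed to beads is recovered and cleaved.

**Classification.** Reproducible product will mark a variant as functional. Negatives will be retested with more, fresher beads, with and without RNase A, before being recorded as having no detectable activity.

**Limits.** We will not derive kinetic constants. Evidence for the elution loss is qualitative and limited to the parent construct, so any variant needed in solution will first have its beads and eluate compared at matched protein amounts.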